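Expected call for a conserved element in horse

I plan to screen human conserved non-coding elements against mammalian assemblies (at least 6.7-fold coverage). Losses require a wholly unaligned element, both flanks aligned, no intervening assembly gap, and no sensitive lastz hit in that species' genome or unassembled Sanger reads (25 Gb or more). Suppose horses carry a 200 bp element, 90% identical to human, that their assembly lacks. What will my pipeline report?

The outcome depends on how the element went missing from the assembly. Usually it would lie in a marked gap, which your gap filter would exclude. The more troubling case is a misassembly that joins the two flanks directly, since this would look just like a clean deletion and pass your first three criteria.

However, a wrong join does not remove the underlying reads. The element should still turn up in a misplaced contig, an unplaced scaffold or the unassembled traces. A 200 bp sequence at 90% identity has about 180 matching bases, which makes it an easy target for sensitive lastz, even in a read covering only half of it.

A false loss therefore requires essentially no usable read across the element. With random sampling at 6.7-fold coverage, the chance of missing a given position is roughly 0.1%, and 25 Gb of reads is nominally nine- to tenfold coverage of a horse genome. Cloning bias can make particular sequences scarcer than that, but an unsampled stretch normally breaks the contig and leaves a gap. You would need both an absence of reads and a gapless false join, and nothing about this element suggests that unusual combination.

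Your pipeline should report no loss in horse. The element will initially appear unaligned, then be dropped from the candidates either because it overlaps an assembly gap or because the sensitive search finds it in the reads. The first outcome is best recorded as missing data, and the second as evidence that the element is present.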